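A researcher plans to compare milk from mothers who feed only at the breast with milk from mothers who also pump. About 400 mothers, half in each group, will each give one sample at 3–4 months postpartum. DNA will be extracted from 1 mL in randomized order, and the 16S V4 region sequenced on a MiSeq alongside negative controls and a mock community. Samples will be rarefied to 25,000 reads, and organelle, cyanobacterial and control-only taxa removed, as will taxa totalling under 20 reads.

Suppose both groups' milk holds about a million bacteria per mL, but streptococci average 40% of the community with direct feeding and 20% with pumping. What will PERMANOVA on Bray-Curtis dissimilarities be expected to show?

Let's first weigh the milk's DNA against what the reagents bring, since removing control-only taxa leaves any contaminants shared with samples. One millilitre gives us about a million cells, or roughly 100,000 genomes even at 10% recovery. Reagent background is typically, as a rough estimate, tens to thousands of genome equivalents per extraction, so we expect around a percent of reads or less. To erase a 20-point difference, it would have to dominate the libraries. Equal bacterial loads and randomized extraction also keep it from favouring either group, and the negative controls let us check its size.

Next we consider variation between mothers. The streptococcal shift alone puts the two average profiles at least 0.2 apart in Bray-Curtis dissimilarity. Individual samples will often differ by much more, but 200 mothers per group give us ample power, and rarefaction and rare-taxon filtering barely touch such an abundant group.

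We should therefore expect a clearly significant PERMANOVA, probably at p = 0.001 with 999 permutations, reflecting a real difference in composition. Feeding group will likely explain only a modest share of the variation, roughly a few percent up to ten, with overlapping groups on an ordination.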